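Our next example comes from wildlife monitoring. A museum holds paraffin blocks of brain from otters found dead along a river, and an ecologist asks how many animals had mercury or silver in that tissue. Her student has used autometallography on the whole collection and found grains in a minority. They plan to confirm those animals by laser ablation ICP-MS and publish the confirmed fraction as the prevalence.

That fraction could be much too low. Otters eat fish, and fish supply mostly methylmercury. The stain can reveal minute amounts of mercury sulfide or selenide, yet it passes over organic mercury. Ablation responds to the element however it is bound, so a brain without grains can give a bright map.

They should therefore examine each otter both ways, on consecutive sections, with a known positive in every staining batch. Someone unaware of the staining should score mercury-201, silver-107 and bismuth-209, accepting only signal that exceeds blanks and follows anatomy. They should then publish all four combinations, keeping animals with grains alone, whose deposits may lie below the instrument's reach.

How many will staining have missed? Rates from human brain cannot tell us. They must divide their ablation-only otters by all unstained otters and attach a binomial interval.

Finally, an element mapped near grains need not have seeded them. Potassium cyanide pretreatment, with proper safety measures, strips silver from a spare section. If grains still develop there, suspect mercury or bismuth. If they don't, silver is supported.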